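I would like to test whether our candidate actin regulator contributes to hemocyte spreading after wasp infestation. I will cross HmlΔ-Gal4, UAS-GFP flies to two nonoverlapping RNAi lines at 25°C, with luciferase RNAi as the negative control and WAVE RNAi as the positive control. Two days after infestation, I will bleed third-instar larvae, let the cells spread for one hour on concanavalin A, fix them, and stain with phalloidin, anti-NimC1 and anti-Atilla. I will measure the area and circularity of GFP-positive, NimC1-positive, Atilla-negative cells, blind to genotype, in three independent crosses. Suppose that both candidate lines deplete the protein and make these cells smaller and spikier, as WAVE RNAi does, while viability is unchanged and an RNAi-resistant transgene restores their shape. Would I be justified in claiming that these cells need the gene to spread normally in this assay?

Wasp infestation changes which cells you bleed, so the identity of the measured cells matters as much as their shape. It induces lamellocytes, which are large and flat, and a knockdown that merely produced fewer of them would lower the average area of a mixed sample. You exclude them with Atilla, though, and require NimC1. Some cells early in the transition could remain, but a shift in their numbers is a poor explanation for cells becoming spikier as well as smaller. Hml expression also falls as cells take on the lamellocyte fate, which could weaken the knockdown. Requiring GFP restricts you to cells in which the driver has been active, and you have confirmed depletion.

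Could the hairpins be acting through something other than your gene? Two nonoverlapping sequences are unlikely to share an off-target effect, and the luciferase control covers the general burden of expressing a hairpin. A UAS rescue construct can dilute Gal4 and so weaken RNAi, but even that would leave the agreement between the two lines unexplained by anything except their shared target. Dying cells also spread badly, but viability is unchanged. Blind measurement and three independent crosses make biased selection or one odd vial unlikely, provided the effect holds across the crosses.

Concanavalin A is an artificial surface, and a single reading at one hour cannot separate slow spreading from a lasting inability to spread. Those limits would matter for a claim about encapsulating wasp eggs or about mechanism. Your claim concerns normal spreading in this assay, and either kind of defect satisfies it. Likewise, resembling WAVE knockdown shows that the assay detects a lamellipodial defect, and you are not using it to place the gene in that pathway.

None of these alternatives accounts for the results you describe. So yes, you would be justified in saying that these cells need the gene to spread normally in this assay. I would be confident in that wording and would run the experiment as designed.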